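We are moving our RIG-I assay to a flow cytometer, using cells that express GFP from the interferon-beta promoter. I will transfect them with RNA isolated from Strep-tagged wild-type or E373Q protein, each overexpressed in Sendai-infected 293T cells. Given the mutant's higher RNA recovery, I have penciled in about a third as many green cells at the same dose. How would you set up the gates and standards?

Prepare for hardly any green cells above background. Your estimate requires unchanged viral RNA capture, but E373Q cannot release host duplexes through hydrolysis, and they apparently occupy it instead.

Set gates using cells given RNA from irrelevant-protein and RNA-binding-mutant pulldowns of infected cultures. Compare equal masses and titrate wild-type RNA to its detection limit. If the mutant is negative, report its relative activity as below the lowest detectable wild-type dose divided by the mutant dose. No exact fold difference is established, so let that curve set your claim.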